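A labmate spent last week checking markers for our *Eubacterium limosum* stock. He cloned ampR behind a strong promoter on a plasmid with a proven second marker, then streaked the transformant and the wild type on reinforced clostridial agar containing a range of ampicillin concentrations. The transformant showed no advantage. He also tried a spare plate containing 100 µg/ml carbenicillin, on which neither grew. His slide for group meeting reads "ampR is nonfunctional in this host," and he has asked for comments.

The slide claims more than the plates show. Ampicillin agar is a condition in which ampR can look inert in this species while remaining usable elsewhere. Trying carbenicillin was sensible, but the customary *E. coli* dose inhibits *E. limosum* with or without the gene. Expect selection only at around 15–25 µg/ml, a band narrow enough for a coarse dilution series to miss.

He should spend his next batch of agar on carbenicillin at 5, 10, 15, 20, 25 and 35 µg/ml, giving each strain half of every plate. If the wild-type half clears while the other grows, he should select a fresh transformation at that dose, probably 20–25 µg/ml. A no-DNA plate and a plasmid check on the colonies are needed because heavy streaks can flatter resistance. Both drugs also deserve a broth titration starting at 0.5 µg/ml, since ampicillin protection can appear in liquid at a few µg/ml.

These doses have thin support, and the reason the drugs differ is unknown, so he should trust his own measurements. For now, the slide should read, "Not usable with ampicillin on agar; lower carbenicillin doses and broth untested."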